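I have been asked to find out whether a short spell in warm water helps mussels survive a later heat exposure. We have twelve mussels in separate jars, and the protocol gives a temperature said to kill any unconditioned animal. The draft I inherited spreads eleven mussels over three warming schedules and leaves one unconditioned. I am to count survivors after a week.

Everything in this draft depends on unconditioned mussels always dying, so I need to know how many were tested near that temperature. If all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). One death leaves room for 95% survival, and three leave room for 63%. If I cannot find n, the baseline is unverified, and an extra degree of heat will not verify it.

Suppose half would live anyway. My lone control would then die on a coin toss, and a useless schedule would appear to rescue a couple of animals.

I will therefore keep one schedule, randomize six mussels to it and six to no conditioning, and heat them together. Even that detects only a huge effect. Telling 90% survival from 50% would take about 26 per group, so I will ask for more animals.

I will compare the groups with Fisher's exact test and report the counts. I will also choose a gill damage score now and apply it to both groups, since a mussel that looks well may be injured.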